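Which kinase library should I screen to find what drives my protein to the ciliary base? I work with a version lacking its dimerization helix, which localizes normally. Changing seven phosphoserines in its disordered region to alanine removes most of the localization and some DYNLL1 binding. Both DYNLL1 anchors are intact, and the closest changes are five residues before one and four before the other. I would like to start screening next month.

Postpone the screen, because your mutant does not yet implicate a kinase. DYNLL1 also holds residues upstream of its anchors, so those two alanines could each weaken binding directly and together prevent localization. Restore every serine within each anchor, at least five positions before it and a small margin after it, leaving the other alanines. Separately, mutate the restored sites individually and together. Compare binding and localization with parent and anchor-disabled versions, all without the helix. If both readouts fall together, compare unphosphorylated wild-type and mutant fragments, where weaker binding cannot reflect lost phosphate.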